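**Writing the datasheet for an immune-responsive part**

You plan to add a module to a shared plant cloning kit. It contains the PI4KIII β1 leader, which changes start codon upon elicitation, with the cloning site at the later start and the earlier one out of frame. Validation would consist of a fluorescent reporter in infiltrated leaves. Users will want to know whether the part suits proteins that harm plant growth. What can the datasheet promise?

As drawn, the part cannot be advertised as off at rest. It gives uninduced expression in agroinfiltrated Nicotiana benthamiana, and partial designs like it impair stable Arabidopsis when they carry a cell-death protein.

Correct the module first. Supply the intact 576-nucleotide leader with a strong Kozak context at the earlier start, then separate the starts by 19 nucleotides: three native bases, five histidine codons and one thymine. Include all these features, because neither context nor spacing suffices separately. Make sure assembly adds no start codon, and no stop in the earlier frame before the payload.

Once your clone passes validation, you can safely write, "Inducible, with no visible resting GFP in N. benthamiana, most plausibly through reduced bypass of the first start." You can also state that this design carries HIR1 in stable Arabidopsis without lesions, although resting HIR1 is detectable in infiltrated N. benthamiana. "Abolishes leaky scanning" and "silent in any plant" would both overreach.

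Deposit the combined version, and instruct users to verify tightness in stable lines of their own species.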